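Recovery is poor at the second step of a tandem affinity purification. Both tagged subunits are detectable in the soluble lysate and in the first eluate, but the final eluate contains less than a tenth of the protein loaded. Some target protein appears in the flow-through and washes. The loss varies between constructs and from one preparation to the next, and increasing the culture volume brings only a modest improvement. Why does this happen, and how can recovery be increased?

Most likely, much of your first eluate is unpartnered subunit. The first resin captures its tagged protein whether assembled or not, so the excess washes through the second. Expression ratios vary between constructs and preparations, and larger cultures leave that imbalance unchanged.

To check, blot equivalent fractions of the input, flow-through, washes, eluate and boiled beads for both tags. If the flow-through holds mainly the first subunit, assembled complex is limiting. Boost the scarcer partner with a stronger promoter or a higher plasmid or virus ratio, and capture it first. Expressing at a lower temperature may also improve assembly.

If both subunits flow through, apply that fraction to fresh resin. Binding there means capacity or contact time was limiting, so use more resin and batch bind for one to two hours at 4 °C. Otherwise, desalt to remove interfering components, such as EDTA before nickel or biotin before Strep-Tactin, then consider moving the tag or lengthening its linker.

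If the first subunit leaches into the washes while its partner stays bound, the complex is dissociating. Keep it concentrated, wash briefly in about 150 mM salt with 5 to 10% glycerol, and finish in one day. If this mainly affects deletion constructs, they may have lost a stabilising contact, so check by gel filtration that they stay intact after elution. Protein left on the beads calls for longer or stronger elution.

Should recovery stay poor, use one affinity step on the limiting subunit followed by gel filtration.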